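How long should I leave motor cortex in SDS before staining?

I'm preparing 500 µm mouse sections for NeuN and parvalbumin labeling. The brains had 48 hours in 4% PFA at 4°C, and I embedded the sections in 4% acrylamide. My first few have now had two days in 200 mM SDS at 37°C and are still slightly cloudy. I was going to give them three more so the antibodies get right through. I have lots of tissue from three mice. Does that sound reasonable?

Best answer: Take them out now. At that thickness, concentration and temperature, you can expect labeling to be best at one to two days and to reach less far by three. The probable reason is epitope damage, which is easily overlooked because the surface and DAPI can still look fine. Cloudiness doesn't tell you how well an antibody will label.

That said, results vary among labs, and the timing comes from only a few antibodies. Check both of yours, especially parvalbumin, like this.

1. Give sections from each mouse one, two or three days at 37°C in 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite (pH 8.5–9). Leave PFA out of the gel as your default.
2. Wash them for a day in PBS plus 0.2% Triton X-100, then warm them in it to 50°C for an hour. Skip citrate boiling and anything over 70°C.
3. Use 5 µg/mL antibody at room temperature, directly conjugated if you can get it. Allow just 18–24 hours, since a long incubation can hide differences in penetration.
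4. With additional sections, try adding PFA to the gel, omitting the heating or changing the staining temperature. Alter only one thing per comparison.
5. Collect full-thickness stacks without changing the settings between samples. Segment each plane and calculate signal as the mask's mean intensity minus the mean of everything outside it.
6. For each antibody, see how deep you get before signal drops to half its highest value. Deeper is better only if brightness holds up, because losing epitopes lets unbound antibody travel farther. Don't rank by stained area for parvalbumin, whose distribution varies across layers.
7. Combine the changes that help without costing either marker much. If no recipe suits both, stain them separately.

Finally, run a three-day stain with your chosen conditions and look about 250 µm down. If cells there are well labeled, go ahead with the rest.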